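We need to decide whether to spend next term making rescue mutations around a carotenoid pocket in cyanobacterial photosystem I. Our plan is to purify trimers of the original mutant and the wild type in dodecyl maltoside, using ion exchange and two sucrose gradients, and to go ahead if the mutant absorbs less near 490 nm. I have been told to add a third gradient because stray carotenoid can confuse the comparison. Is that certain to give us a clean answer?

It is not certain, but do it. In trimers of Synechocystis wild type and its Red_a mutant, another gradient largely removes the loose-carotenoid signal and leaves the red chlorophyll difference nearly unchanged. Other mutants are untested, so assume yours could need it too. Without it, surplus loose carotenoid in the wild type gives a 350–520 nm dip even when the mutant's pocket is full, and you would be rescuing nothing.

Scan both preparations and save the spectra. Mix each stock with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside, load it on 10–30% sucrose in that buffer, and spin for 12 hours at 242,832 × g. Rescan the trimer bands under the original conditions. Scale each spectrum so that its 550–750 nm area is proportional to its chlorophylls per monomer, then overlay mutant minus wild type from both stages.

With loose pigment, expect the dip to fade while the red difference holds steady. Build the rescue mutants only if the dip survives and is backed by pigment analysis and independent preparations.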